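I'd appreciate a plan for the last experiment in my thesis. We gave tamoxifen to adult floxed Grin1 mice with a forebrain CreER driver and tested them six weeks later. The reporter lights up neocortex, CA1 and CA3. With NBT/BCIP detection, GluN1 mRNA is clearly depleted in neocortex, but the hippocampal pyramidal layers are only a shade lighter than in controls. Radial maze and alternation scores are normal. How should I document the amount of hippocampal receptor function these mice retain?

Patch individual pyramidal neurons and count how many have lost NMDA currents. Your slightly lighter layers could contain a large population of complete knockouts, perhaps around half the cells. Each neuron recombines separately, and precipitate does not build up in proportion to mRNA, so expressing cells probably cover for the gaps. They may be sufficient for both tasks too. Support for that rough size is limited, and only recordings will give your own figure.

Begin with the reporter map, treating CA1 and CA3 as separate populations. Avoid equating fluorescence with knockout, because one recombination turns on the reporter while two are required to remove GluN1. Prepare slices six weeks after tamoxifen from several mutants and similarly treated floxed controls.

Plan on 3.84p(1−p)/d² independent cells per subfield, with p the anticipated negative fraction and d your margin. For 0.5 and 0.15, that is about 43. You will need more if cells from the same mouse resemble each other.

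Clamp each neuron near −77 mV in a magnesium-free bath containing 15 µM glycine and GABA receptor blockers. After recording baseline spontaneous activity, wash in 20 µM NBQX. Call the cell positive when slow events remain and 50 µM D-AP5 subsequently removes them. Call it negative when its events were all fast and NBQX abolished them.

Before trusting those calls, make sure that practically every control neuron is positive and each negative neuron had unmistakable baseline events. Take the twenty largest events from two minutes of baseline and confirm faster rise and decay in the negatives.

Finally, present negatives over total tested, with the number of mice and an exact binomial interval, allowing for clustering. Group means would leave patchy loss indistinguishable from an even reduction. Specify that you measured synaptic receptors, and report behavior separately. If time runs out, write that the staining is consistent with mosaic deletion and that substantial functional loss remains possible but untested.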